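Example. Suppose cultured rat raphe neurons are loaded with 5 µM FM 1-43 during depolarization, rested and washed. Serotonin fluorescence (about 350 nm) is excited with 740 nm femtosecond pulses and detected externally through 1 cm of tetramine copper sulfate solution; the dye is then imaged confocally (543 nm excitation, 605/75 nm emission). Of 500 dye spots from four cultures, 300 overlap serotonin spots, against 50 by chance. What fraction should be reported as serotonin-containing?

The first thing to check is whether the two channels are independent. The 740 nm pulses will excite FM 1-43 by two-photon absorption, probably much more efficiently than they excite serotonin by three, so dye reaching the serotonin detector would make spots overlap with themselves.

Your filter is well suited to preventing that. Membrane-bound FM 1-43 emits mainly at about 550 to 650 nm and essentially nothing near 350 nm, while the copper ammine complex absorbs broadly around 600 nm. With an absorption coefficient of roughly 50 per molar per centimetre, even a 0.1 M solution would attenuate the dye peak by roughly five orders of magnitude over 1 cm. Leakage would need a very dilute filter or an enormous brightness difference to explain your overlap. The 200 dye spots without a serotonin partner also argue against general bleed-through, provided they aren't simply the dimmest ones. In the other direction, serotonin is not excited at 543 nm.

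The remaining issue is how to allow for chance. The raw overlap is 300 of 500, or 60%, and the chance rate is 10%. Simply subtracting gives 50%, but that slightly overcorrects, because only spots lacking a true partner can be falsely scored as positive. If the true fraction is f, then f + 0.1(1 − f) = 0.6, which gives f = 250/450.

I would report that about 56% of the dye-labelled spots are serotonin-containing after correction for chance, giving the observed 60% and chance 10% alongside it. That figure describes optically resolved spots, which may be vesicle clusters, and there is no good reason here to discount it for dye leakage.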